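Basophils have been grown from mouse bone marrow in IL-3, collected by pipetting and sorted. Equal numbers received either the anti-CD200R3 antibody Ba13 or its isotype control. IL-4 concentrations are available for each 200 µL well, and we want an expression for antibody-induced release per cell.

Subtract the isotype concentration. Control wells accumulate spontaneous release, while stimulated wells accumulate spontaneous plus induced release. Multiplying by volume gives mass, so induced release per cell equals (stimulated − isotype concentration) × volume ÷ cell number.

This requires a working stimulus. In unsorted lung digests, Ba13 can leave IL-4, oncostatin M and LIF flat, calling for anti-FcεRIα (MAR-1, 1 µg/mL) and collection at 3 hours, before LIF fades. Laboratories differ, so check both antibodies when using lung. These cells come from marrow culture, where Ba13 is an established activator, so calculate as usual.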